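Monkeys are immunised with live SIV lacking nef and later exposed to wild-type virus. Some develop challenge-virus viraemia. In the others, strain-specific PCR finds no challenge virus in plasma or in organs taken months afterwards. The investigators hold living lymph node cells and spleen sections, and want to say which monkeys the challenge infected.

**Why is PCR insufficient here?**
Virus may have infected an animal and been suppressed or cleared, leaving only protein or immune memory.

**What should be measured next?**
Look for traces of the protein the vaccine lacks. Assay lymph node T cells with challenge-only Nef peptides and stain spleen for wild-type Nef. Validation is scant, so include vaccinated, unchallenged controls.

**How should a monkey with only these traces be reported?**
If they are reproducible, report probable controlled or cleared infection, separately from overtly infected and wholly negative monkeys. Traces do not establish continuing replication.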